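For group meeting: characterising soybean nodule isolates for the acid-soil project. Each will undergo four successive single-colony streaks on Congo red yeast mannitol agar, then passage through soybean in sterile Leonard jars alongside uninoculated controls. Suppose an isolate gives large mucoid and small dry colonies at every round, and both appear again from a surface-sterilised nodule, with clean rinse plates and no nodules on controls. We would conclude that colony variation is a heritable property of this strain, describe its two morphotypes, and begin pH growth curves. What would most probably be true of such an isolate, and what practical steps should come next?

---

Rhizobia can produce true colony variants, so a switching strain is possible. That reading, however, requires each picked colony to have started from one cell. A mucoid bacterium surrounds itself with polysaccharide that can hold cells of another species, and streaking may move them together as a clump. A slow, dry Bradyrhizobium could be carried inside a faster neighbour's slime through all four rounds. Recovering both forms every time fits that situation well, and Congo red does not reliably distinguish all companions from rhizobia.

Plant passage might seem to settle the matter, but a nodulating strain can admit other bacteria into the nodule, where they are protected from surface sterilisation. Clean rinse plates argue against surface survivors, and bare controls argue against stray nodulating bacteria. Neither shows that the inoculum contained one organism.

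A mixture would particularly distort pH curves. The faster partner could dominate turbidity, while acid or alkali production by either could alter the pH experienced by the other.

The isolate is more probably two organisms than one variable strain, likely a soybean nodulator and a mucoid companion, although appearance cannot prove this. The morphotype description and growth curves should wait. First, disperse the cells by vortexing in dilute Tween, plate at high dilution and incubate for at least ten days, picking well-separated late colonies as well as early ones. Then identify each purified form by sequencing 16S rRNA, comparing genomes if those match. Different identities would mean separate isolates, each needing its own nodulation test and pH curve. Only essentially identical genomes would support two morphotypes of one strain.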